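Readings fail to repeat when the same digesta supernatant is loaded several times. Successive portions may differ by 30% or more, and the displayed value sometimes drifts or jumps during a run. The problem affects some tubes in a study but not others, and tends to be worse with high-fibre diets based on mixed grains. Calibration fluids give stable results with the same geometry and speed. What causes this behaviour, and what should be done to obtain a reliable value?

The most likely cause is stray particles or small gel lumps in the supernatant. Fibre fragments catch in the narrow measuring gap, causing jumps, and each portion contains a different amount. Respin a troublesome sample and read three portions: if they now agree, carryover was responsible.

1. Clarify all samples the same way, for example 10 minutes at 12,000 g, followed by transfer and a second spin. Draw from the middle, avoiding the loose pellet and floating fat or hulls. Avoid fine filters, which can remove viscous polymer.
2. Mix the transferred supernatant gently before taking portions, and load a fixed volume by reverse or positive displacement pipetting. Bubbles and underfilling both cause scatter.
3. If smooth drift remains, standardise temperature, shear rate and timing, such as one minute of equilibration and a 30 second reading. Values that fall across successive portions suggest enzyme activity, so hold samples on ice and read promptly. A rise during a run suggests drying or a surface protein film, so cover the sample and keep runs short.

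Report the mean of two or three fresh loadings agreeing within about 5 to 10%, with torque in the instrument's reliable range. If jumps persist, use a wider gap, such as parallel plates or concentric cylinders, for the whole study.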